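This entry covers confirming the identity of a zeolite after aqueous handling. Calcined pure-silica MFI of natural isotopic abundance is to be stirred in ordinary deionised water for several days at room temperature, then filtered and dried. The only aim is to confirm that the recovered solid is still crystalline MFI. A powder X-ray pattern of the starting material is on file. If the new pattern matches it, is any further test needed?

No further test is needed for this purpose.

Extra work is called for when a zeolite's oxygen isotope content matters. Pure-silica MFI, like AFI, CHA and FER, exchanges framework oxygen with liquid water at room temperature, often with little sign in diffraction or 29Si NMR. A labelled batch would therefore need its procedure checked against a dry control and its enrichment measured again after wetting.

In this case the solid is unlabelled and the water is ordinary. Oxygen will still pass between them, but there is no label to lose, and the question concerns only crystal structure. Powder diffraction answers that directly.

Record the dried sample's pattern with the same settings and sample preparation as the reference. Compare peak positions, widths and relative intensities, and look for extra reflections or a new broad background that would suggest another phase or amorphous material. There is no reason to book 17O NMR time or run an isotope control.

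When the patterns agree, record the solid as crystalline MFI and release it for use.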